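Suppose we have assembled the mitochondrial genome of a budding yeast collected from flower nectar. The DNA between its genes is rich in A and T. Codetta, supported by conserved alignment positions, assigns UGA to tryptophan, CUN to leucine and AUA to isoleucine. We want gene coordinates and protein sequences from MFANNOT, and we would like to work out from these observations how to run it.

A predicted protein results from two decisions: where the coding region lies, and which amino acid each codon specifies. MFANNOT's code setting influences both.

Consider the boundaries first. AT-rich DNA often contains AUA by chance, sometimes upstream of a gene, in frame and with no intervening stop. Under table 3, MFANNOT can take such a codon as the start and falsely extend the protein. Table 4 avoids this while keeping the same stops, so it is the choice for coordinates.

Now consider translation. If CUN encoded threonine, as in Saccharomyces, the two decisions would need different tables, and we would have to translate the joined exons separately. In this yeast, however, CUN means leucine, AUA means isoleucine and UGA means tryptophan. All three assignments match table 4, so both decisions call for the same setting.

It follows that we can simply run MFANNOT with `-g 4` and keep its proteins. We then make the routine checks of starts, lengths and introns against curated homologs, remembering that code inference is weak for rarely used codons.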